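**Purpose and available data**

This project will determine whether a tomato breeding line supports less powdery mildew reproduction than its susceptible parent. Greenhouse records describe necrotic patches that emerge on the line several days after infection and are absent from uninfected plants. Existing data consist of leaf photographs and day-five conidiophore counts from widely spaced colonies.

**Planned analysis**

The primary outcome will be conidiophores per mm² of leaf seven days after inoculation at approximately 100 conidia/mm². Random fields will be retained regardless of necrosis, and genotypes will be compared with plants as replicates.

Parallel sparse, day-five colony counts will assess early resistance only. They could yield a false negative overall, because low doses can delay the death of tissue that the fungus requires.

These settings come from one Arabidopsis mutant, so a tomato pilot will check the dose and place harvest about three days after lesions emerge.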